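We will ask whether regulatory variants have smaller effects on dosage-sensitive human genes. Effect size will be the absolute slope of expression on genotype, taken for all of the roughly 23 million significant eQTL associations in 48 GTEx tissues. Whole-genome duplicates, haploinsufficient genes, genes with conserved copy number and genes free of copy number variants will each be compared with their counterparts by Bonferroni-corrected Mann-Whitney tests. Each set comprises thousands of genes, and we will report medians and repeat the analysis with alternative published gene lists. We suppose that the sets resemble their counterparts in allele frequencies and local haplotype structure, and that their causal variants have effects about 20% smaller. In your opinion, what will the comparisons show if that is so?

Your 23 million associations represent far fewer independent signals, because each causal variant is tagged by many neighbours and often recurs across tissues. Genes in long haplotype blocks will therefore get extra weight. To create or reverse a difference, though, that weighting would have to differ systematically between sets, and you are supposing similar haplotype structure and allele frequencies. With thousands of genes per set, a few large blocks are unlikely to overturn a 20% shift. The repetition will mainly make your p-values far too small.

Selection on significance matters more for the size of the difference. Both sets face about the same detection floor, so some weakened effects will drop out instead of lowering the median. That compresses the gap, but would erase it only if detected slopes were all crowded against the floor or had much the same tail at any scale. The spread of real eQTL effects should leave a visible shift. GTEx slopes are also in normalised expression units, so the gap won't translate directly into fold change.

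I would expect all four dosage-sensitive sets to show lower median absolute slopes than their counterparts, comfortably passing Bonferroni correction and keeping the same direction with alternative lists. The distributions will overlap heavily, and the medians will probably differ by less than 20%, perhaps 5 to 15% as a rough estimate. That direction would reflect the real difference you have supposed. For realistic uncertainty, resample by gene or use one lead variant per gene and tissue.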